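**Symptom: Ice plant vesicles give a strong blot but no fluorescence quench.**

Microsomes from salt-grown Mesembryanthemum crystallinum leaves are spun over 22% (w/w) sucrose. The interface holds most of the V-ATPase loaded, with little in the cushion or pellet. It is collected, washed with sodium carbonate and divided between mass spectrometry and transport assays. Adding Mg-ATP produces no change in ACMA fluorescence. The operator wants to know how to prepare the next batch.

Remove the carbonate wash from the portion intended for transport. Carbonate opens vesicles and strips peripheral pump subunits, so the membranes can remain detectable on a blot while being unable to build a proton gradient. Urea is also unsuitable.

With a succulent halophyte, it is reasonable to ask whether the correct band was collected. Tonoplast from Salicornia bigelovii shoots, at an estimated 26–31% sucrose, would mostly sink through this cushion and needs a denser, calibrated cut. Here, however, most of the loaded V-ATPase is already at the interface. The light cut works for this material and should be kept.

1. Prepare fresh microsomes in the cold, using the same buffers as before, including the same EDTA and magnesium concentrations.
2. Load them onto 22% sucrose and centrifuge for two to three hours at 100,000 × g and 4°C.
3. Draw off the interface and split it immediately. Send only the mass spectrometry portion for carbonate treatment.
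4. Dilute the transport portion in the usual osmotically balanced buffer, sediment it and resuspend it without foaming. Keep it on ice and assay it that day.
5. Equilibrate the vesicles with ACMA until the baseline is steady, then add Mg-ATP. Fluorescence should fall as the interior acidifies.
6. Add ammonium chloride at the plateau and look for recovery of the signal.
7. Repeat with vesicles preincubated with bafilomycin, which should suppress the quench.

If the trace stays flat, make fresh ATP and test the dye and instrument settings with vesicles known to be active. Bafilomycin-sensitive ATP hydrolysis without quenching then points toward leaky vesicles and a need for gentler handling.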